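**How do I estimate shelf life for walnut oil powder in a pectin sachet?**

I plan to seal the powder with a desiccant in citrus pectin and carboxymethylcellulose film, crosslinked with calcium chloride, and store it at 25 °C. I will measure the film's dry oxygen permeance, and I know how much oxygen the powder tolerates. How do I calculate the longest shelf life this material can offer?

**Best answer:** Settle the calcium salt first, or you may understate what the material can do. With calcium held equal, propionate or acetate makes a citrus pectin film less permeable to dry oxygen than chloride does. Your estimate will scale inversely with that permeance.

Replace each 111 mg of anhydrous calcium chloride with 186 mg of anhydrous calcium propionate. Don't add extra, since more calcium can crack the film.

Labs differ in what they find, so cast at least four independent films per salt. Compare permeance multiplied by thickness at the humidity the sachet wall will really experience. The benefit is established at 25 °C and 0% humidity, and your desiccant won't dry the air outside.

Keep propionate if it wins by more than the replicate scatter. If it doesn't, exclude pinholes, cracks, leaks and readings at the instrument's limit before reverting. Then estimate shelf life from the chosen film's measured permeance: divide the tolerable oxygen uptake, less any oxygen sealed inside, by the product of permeance, sachet area and oxygen partial pressure difference.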